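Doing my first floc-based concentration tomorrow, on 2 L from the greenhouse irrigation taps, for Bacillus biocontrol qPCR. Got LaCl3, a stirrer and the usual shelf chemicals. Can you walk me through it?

You'll add bicarbonate, form a floc, let it settle, spin it down and dissolve it in EDTA before extracting. Don't skip the bicarbonate, because lanthanum alone can leave nearly all the cells behind in fresh tap water, probably for lack of alkalinity. Allow about three hours, and treat these amounts as starting points for your water.

Today, make 0.1 M LaCl3 (3.71 g of heptahydrate or 2.45 g of anhydrous per 100 mL), 1 M sodium bicarbonate and 0.5 M EDTA at pH 8. If you can, try the dose on 200 mL of your water, not autoclaved, with a tenth of the volumes below.

Collect 2 L, adding about 40 mg of sodium thiosulfate if it's chlorinated. Add 40 mL of bicarbonate (or 3.36 g of solid) for 20 mM. There's no need to fine-tune the pH. While stirring briskly, add 4 mL of lanthanum stock for 0.2 mM final. Mix at about 200 rpm for a minute, then 30-50 rpm for 20 minutes, and settle for an hour. If no floc appears, check that the bicarbonate went in, then add another 4 mL of lanthanum. Sample upstream of any fertilizer injector if that suits your question, since phosphate changes the floc and can make it harder to dissolve.

Siphon from the top, leaving about 100 mL, because the loose layer is very easy to lose. Transfer it with a vessel rinse to 50 mL tubes and spin at 3,000-4,000 g for 10 minutes. Pool the pellets in 2 mL of EDTA and mix, adding more until the floc dissolves, as leftover lanthanum binds DNA. Spin at 10,000 g for 10 minutes, wash the cell pellet once in TE, and extract or freeze at -20 °C. Avoid PBS, which precipitates lanthanum.

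Use bead beating, ideally with a soil kit, because Bacillus spores resist gentle lysis. Run a blank and a duplicate sample spiked with your product, extract the same spike directly to calculate recovery, and test extracts neat and 1:10 for inhibition. Keep the supernatant until you have results, and assay some from the spiked sample, since visible floc doesn't prove capture. Aim for over 60% of the total copies in the floc.

If the water is clear, capture is poor or you lack a centrifuge, filtering through 0.22 µm and bead beating the membrane is simpler.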